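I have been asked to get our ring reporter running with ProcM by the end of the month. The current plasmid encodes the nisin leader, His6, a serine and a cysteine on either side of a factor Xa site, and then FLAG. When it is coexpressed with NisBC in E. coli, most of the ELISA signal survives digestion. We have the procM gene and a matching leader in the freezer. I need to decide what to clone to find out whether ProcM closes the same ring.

The routine move would be to replace the leader and enzyme and leave the rest, but that treats the tags as if ProcM never encountered them. They are part of its substrate. FLAG puts dense, mostly acidic charge beside my ring, and it can prevent cyclization by ProcM even though NisBC accepts it. I could end up blaming a healthy enzyme.

So my main construct will carry His6 and the more neutral HA, with the FLAG version beside it. I will capture by His6, detect the other tag, and calculate resistance as 100 times digested signal over mock-digested signal.

For background I need a culture without ProcM and an alanine replacement of each ring residue. I will also put threonine in place of serine, since reduced but persistent resistance would support enzymatic closure.

If HA also stays at background, I will try a natural substrate, look for 18 Da losses, and check rings by fragmentation. The evidence for HA is narrow, and charge is only the likely explanation, so my paired constructs will decide.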